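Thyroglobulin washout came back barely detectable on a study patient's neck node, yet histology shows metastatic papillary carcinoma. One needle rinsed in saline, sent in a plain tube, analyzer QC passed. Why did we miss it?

Most likely the needle missed the deposit or carried too little into the saline. Check the deposit's size and whether that pass contained tumour cells. Next time, rinse two or three passes, including any cystic area, into 1 mL total.

Ask the lab to rerun any leftover at 1:10 and 1:100. A much higher corrected result reveals a hook effect, which routine QC won't catch. Otherwise, check spike recovery and serum thyroglobulin antibodies for interference. Thyroglobulin can also stick to tubes in plain saline, so use assay diluent if your lab accepts it.

If those checks are unrevealing or nothing remains, have the node stained for thyroglobulin, since some metastases make very little.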